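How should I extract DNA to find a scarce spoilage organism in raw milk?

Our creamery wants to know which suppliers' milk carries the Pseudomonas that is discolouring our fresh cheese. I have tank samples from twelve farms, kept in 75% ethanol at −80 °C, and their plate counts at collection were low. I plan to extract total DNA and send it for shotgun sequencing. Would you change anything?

Best answer: Remove the cow DNA first, or it will typically take over 95% of your reads. Ethanol storage does not rule out selective host lysis. Pellet 4 mL at 16,000 × g, drain thoroughly, resuspend in 200 µL of PBS, and complete HostZERO depletion before bead beating.

Ethanol tolerance is unproven for Pseudomonas, so try depleted and undepleted splits, including unspiked milk and milk spiked before preservation. Keep depletion if target reads per million rise well above background. Sequence blanks for each kit, because reagent DNA can imitate a gain in Pseudomonadaceae.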